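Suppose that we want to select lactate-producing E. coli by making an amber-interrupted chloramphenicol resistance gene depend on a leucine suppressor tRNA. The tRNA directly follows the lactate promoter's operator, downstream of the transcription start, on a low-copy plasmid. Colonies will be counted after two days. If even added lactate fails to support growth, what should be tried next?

Notice that the regulatory region overlaps the transcribed region. Such overlap alters the RNA being regulated, and a product that requires a defined end may be useless unless the surplus is removed.

The surplus here is operator RNA on the suppressor's 5′ end. One might expect RNase P to dispose of it, yet this combination can be wholly inactive, for unknown reasons. Good producers would then die along with poor ones, and lowering the antibiotic dose would not distinguish them.

The next step is to free the tRNA with a hammerhead ribozyme, which restores this suppressor's activity. Insert it after the operator, leaving the operator where it represses. Design its 5′ arm to pair with the tRNA's first several bases, and omit any spacer, so that it cuts immediately before the first tRNA nucleotide. Supply a processable trailer and terminator, then compare old and new constructs on selective plates with and without lactate.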